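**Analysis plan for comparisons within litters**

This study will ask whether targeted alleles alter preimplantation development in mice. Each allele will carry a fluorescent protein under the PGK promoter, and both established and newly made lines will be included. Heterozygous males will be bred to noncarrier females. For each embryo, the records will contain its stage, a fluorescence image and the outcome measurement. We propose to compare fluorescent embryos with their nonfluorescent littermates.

**Rationale.** Lack of fluorescence identifies a control only when carriers are visible. In mouse embryos, paternally inherited PGK-mKO2 at Pou5f1 is weak until the 8-cell stage, and PGK-EGFP at Sox2 until the blastocyst stage, about a day later. Sorting during such a period puts carriers among controls and reduces apparent effects.

**Established lines.** The Pou5f1 line will be sorted from the compacted morula stage (day 2.75) and the Sox2 line from the early blastocyst stage (day 3.75). At the late blastocyst stage, both will be sorted without further checks. Neither the miss rate of the earliest sorts nor the behaviour of other insertions is settled, so these will each receive one pilot.

**Pilot.**

1. We will cross a heterozygous male to noncarrier females, expecting about half the embryos to be carriers.
2. We will choose a candidate sorting stage. Where the design allows, we will first try the stage when normal embryos strongly express the host gene. That coincides with brightening in the two lines above, although their different fluorophores and cassettes could also explain the timing.
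3. We will image embryos individually at that stage and daily through the late blastocyst stage, with fixed settings.
4. We will score every image as bright or dark before genotyping each embryo by PCR.
5. If scores match genotypes at the first stage, we will sort then. If they match only later, we will sort later or genotype each embryo. If they never match, we will use another marker.

**Monitoring.** The expected bright fraction equals the transmission probability multiplied by the fraction of carriers detected. A consistent shortfall from one half will trigger genotyping of the dark pool. Any added cross with carrier mothers will be checked separately, because protein deposited in the egg can label noncarriers.

**Primary comparison.** Dark embryos will enter the control group only at stages when carriers are known to be visible. All other embryos will be grouped by individual genotype.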